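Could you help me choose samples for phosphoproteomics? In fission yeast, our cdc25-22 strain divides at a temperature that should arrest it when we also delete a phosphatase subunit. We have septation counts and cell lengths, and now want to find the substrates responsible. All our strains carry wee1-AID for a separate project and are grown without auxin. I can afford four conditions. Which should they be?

Most people would submit wild type, both singles and the double, but you could end up profiling a Wee1 shortage. Uninduced degrons sometimes remove nine tenths of a protein, even without TIR1, and reduced Wee1 can rescue cdc25-22 while the parent still grows well. A common background cannot correct that.

Hold the booking. Measure Wee1 in tagged and untagged cells using an anti-Wee1 antibody, and repeat your counts on cdc25-22 and the double mutant in both backgrounds. If rescue survives untagging, submit the four untagged genotypes. Otherwise, investigate Wee1 dosage first.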